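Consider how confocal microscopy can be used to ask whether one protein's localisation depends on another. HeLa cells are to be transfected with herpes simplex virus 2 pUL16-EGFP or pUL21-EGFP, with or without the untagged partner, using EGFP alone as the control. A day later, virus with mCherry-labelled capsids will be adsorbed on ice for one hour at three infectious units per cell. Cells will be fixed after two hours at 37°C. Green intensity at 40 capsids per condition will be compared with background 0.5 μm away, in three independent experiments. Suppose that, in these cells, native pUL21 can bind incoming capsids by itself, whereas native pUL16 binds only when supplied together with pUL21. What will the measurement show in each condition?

Green intensity should be higher at capsids than in the nearby background for pUL21-EGFP, both alone and with untagged pUL16. For pUL16-EGFP alone, the capsid-to-background ratio should be about one, rising above one when untagged pUL21 is supplied. EGFP alone should give a ratio of about one.

Adsorption on ice synchronises entry, and two hours at 37°C lets capsids enter a cytoplasm already stocked with the transfected proteins. A protein that binds becomes concentrated at the red puncta, whereas one that stays free is about equally bright 0.5 μm away. The virions bring in some pUL21 of their own, but little compared with the transfected supply, and new synthesis of this late protein is minimal so early.

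Could EGFP prevent binding and hide the recruitment? It would have to disrupt folding or cover a necessary binding surface. EGFP folds independently and is usually tolerated at a protein's end, and nothing here points to such an obstruction. Erasing the whole pattern would require two different fusions to fail. Moreover, the same pUL16-EGFP is used with and without its partner, so recruitment with pUL21 would itself show that the fusion can reach capsids. The tag is therefore no reason to change the prediction.

Across the three experiments, the informative contrast will be that pUL16 enrichment depends on added pUL21, while pUL21 is enriched with or without added pUL16.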